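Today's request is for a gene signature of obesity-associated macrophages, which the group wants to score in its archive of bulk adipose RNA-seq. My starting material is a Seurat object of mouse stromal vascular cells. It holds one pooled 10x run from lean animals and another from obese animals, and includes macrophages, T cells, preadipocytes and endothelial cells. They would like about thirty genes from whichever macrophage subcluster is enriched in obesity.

These counts came from two suspensions processed in separate reactions, so obesity and preparation are inseparable in the sample label. A gene lifted by preparation could shape my subcluster, enter my signature, and add irrelevant variation to every bulk score. Cmss1 and Cdk8 can behave this way in mouse libraries, and my usual filters would pass both.

The other lineages give me a way to check. I will compute obese versus lean fold changes separately in T cells, preadipocytes, endothelium and macrophages, then intersect the genes that more than double, and likewise those that fall by over half. Obesity is systemic, so a shared metabolic program deserves to stay. A few genes with nothing in common do not.

I will bar those, plus Cmss1, Cdk8, Gm42418 and Malat1, from both the PCA features and the signature, on top of my normal exclusions. I won't delete any counts. This list rests on observation, so I need to cluster both ways and see whether the population holds. The signature stays provisional until replicate libraries support it.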